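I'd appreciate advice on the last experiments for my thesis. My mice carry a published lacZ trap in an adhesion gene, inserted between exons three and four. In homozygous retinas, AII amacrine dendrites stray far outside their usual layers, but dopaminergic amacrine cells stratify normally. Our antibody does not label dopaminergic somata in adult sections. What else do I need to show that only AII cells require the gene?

An insertion between exons leaves the full coding sequence available. Even with your dramatic AII phenotype, splicing around lacZ could preserve enough function to keep dopaminergic cells in place.

Make a germline deletion by crossing males with an essential early exon floxed to Sox2-Cre females. Breed out Cre, intercross, and confirm that homozygotes lack the protein. Score both cell types against trap and wild-type mice, matching age and background. Meanwhile, image a tagged allele in whole developing cells, since adult somata can mislead. Claim selectivity only if dopaminergic cells also stratify normally in the deletion.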